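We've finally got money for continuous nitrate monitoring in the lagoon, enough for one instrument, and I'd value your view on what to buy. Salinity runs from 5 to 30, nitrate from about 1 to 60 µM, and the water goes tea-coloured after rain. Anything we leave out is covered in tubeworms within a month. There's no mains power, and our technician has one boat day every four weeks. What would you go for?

I'd buy a submersible wet-chemistry analyser, such as the ClearWater lab-on-chip nitrate sensor. Your tea-coloured water decides it: dissolved organics and bromide both absorb where UV sensors measure nitrate, and the errors could swamp your low readings just when rain makes things interesting. Colorimetry copes much better at 1 µM, and an onboard standard tracks drift between visits.

Run it hourly from a battery and small solar panel, with telemetry and a temperature and salinity logger. Size the reagents, waste bag and battery for eight weeks, so one missed boat day costs you nothing. Before ordering, ask the supplier to demonstrate recovery in your darkest water and at salinities of 5 and 30, and to confirm colour correction, summer reagent life and annual running costs.

For the tubeworms, wrap the housing in removable plastic tape and put a coarse plastic guard around a polymer inlet filter. Keep copper, its alloys and copper paint away from the intake. In brackish, organic-rich water, leached copper can suppress the colour reaction and make nitrate read substantially low, which the onboard standard won't reveal because it bypasses the inlet. Buy two inlet assemblies so your technician can swap one each visit and clean it ashore. Bottles taken at inlet depth, clear of the guard, alongside readings before and after the swap, will show any fouling bias.

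A UV instrument with a wiper, such as a SUNA or TriOS OPUS, is better if you need readings every few minutes or can't manage reagents, and it can take a copper guard. You'd need salinity correction and local calibration, and would have to accept less trustworthy low values.

If possible, make the purchase conditional on a month's trial in peak fouling season.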